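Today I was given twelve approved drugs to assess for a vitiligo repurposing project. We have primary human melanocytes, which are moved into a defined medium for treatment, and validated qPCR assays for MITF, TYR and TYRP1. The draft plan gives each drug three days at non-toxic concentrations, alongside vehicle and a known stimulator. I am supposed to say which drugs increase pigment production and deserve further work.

What bothers me is that these melanocytes will have no keratinocyte neighbors. A drug that heightens their response to keratinocyte-derived αMSH could score zero, and the known stimulator would give me no warning because it drives the pathway itself.

I need a background of hormone just too weak to act alone. First I will check the medium for αMSH or other cAMP-raising supplements. Then I will titrate αMSH from 0.02 to 20 nM and keep the highest concentration that leaves transcripts, tyrosinase activity and melanin unmoved. The usual guess of 0.2 nM rests on thin evidence in mouse B16F10 cells, so I must check each donor's cells myself.

Every drug then gets 72 hours with and without that background. I will express each result as 2^(−ΔΔCt) relative to the corresponding drug-free wells and look for a drug-by-hormone interaction in a two-way ANOVA on ΔCt. Anything active only in combination goes forward as a candidate potentiator, for enzyme and melanin confirmation with the hormone present. I will discard nothing on drug-only results.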